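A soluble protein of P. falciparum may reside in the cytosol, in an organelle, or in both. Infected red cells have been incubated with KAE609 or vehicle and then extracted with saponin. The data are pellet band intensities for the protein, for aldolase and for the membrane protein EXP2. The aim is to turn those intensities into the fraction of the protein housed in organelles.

Each pellet band sums protected protein and cytosolic protein that failed to escape. Call the protected fraction f and the unreleased share of the cytosolic pool u. With organelles intact, retention is

R = (target/EXP2 in treated cells) ÷ (target/EXP2 in vehicle) = f + (1 − f)u.

Thus R measures f only when u approaches zero. Growth EC50 does not measure u, and aldolase cannot supply it, because u differs among proteins. It can remain appreciable at 100 nM after aldolase has vanished, yet reach zero at 1 µM while mitochondrial and apicoplast signals persist.

It follows that you should treat for two hours with 0, 100 nM and 1 µM KAE609, and estimate f from the last. Use synchronized 30–34 hour trophozoites in normal sodium and saponin validated for drug-dependent aldolase release. Add it directly to 0.05%, wash twice in PBS, and blot equal parasite equivalents. Persistent aldolase means checking stage and saponin first.

Since only one enzyme underpins this dose, require a plateau in R, retention of luminal markers and, ideally, complete release of a leaderless target. Remember that f includes membrane-associated protein.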